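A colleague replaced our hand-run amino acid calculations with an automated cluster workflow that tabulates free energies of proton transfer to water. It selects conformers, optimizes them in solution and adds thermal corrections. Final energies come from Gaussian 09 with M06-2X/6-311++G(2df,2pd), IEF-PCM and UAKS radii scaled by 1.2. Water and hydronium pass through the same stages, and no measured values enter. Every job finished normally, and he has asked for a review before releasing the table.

The workflow needs a different final stage. These free energies are unfitted pKa values on another scale, since pKa = ΔG/1.364 − 1.74 in kcal/mol at 298 K with all species at 1 M. They therefore inherit the upward bias of IEF-PCM with UAKS, which can approach 3 kcal/mol. Normal termination says nothing about how well density outside the cavity was handled.

The main change is to adopt D-PCM with explicit compensation for that escaped charge. Set the template to `M062X/6-311++G** SCRF=(DPCM,Solvent=Water,G03Defaults,Read)` and append `Radii=UAKS`, `Alpha=1.2`, `Surface=SES` and `ICOMP=4`. The smaller basis is deliberate, as the larger one tends to raise values further, probably because UAKS was calibrated with small bases.

Rerun all single points, including both reference species. Make the parser reject outputs lacking compensation, because D-PCM alone brings no improvement. It should also require cavitation, dispersion and repulsion terms.

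Expect a modest gain of around 1 kcal/mol from the solvent model. Support is limited to one compound family, so include known amino acids and examine their signed errors before release.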